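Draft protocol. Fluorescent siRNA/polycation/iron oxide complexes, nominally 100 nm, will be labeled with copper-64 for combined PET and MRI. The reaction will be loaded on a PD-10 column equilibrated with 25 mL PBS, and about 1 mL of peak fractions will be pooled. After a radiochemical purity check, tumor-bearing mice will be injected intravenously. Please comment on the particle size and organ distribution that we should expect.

Comments. The draft assumes that a separation only takes things away. Where particles rely on charge to stay assembled and apart, it can also join them into clusters, probably through contact with the matrix and screening by buffer salts.

This column and eluent can leave your complexes with a second population of roughly 1 to 2 µm, which the purity check will not reveal. Alongside the expected liver uptake, you may therefore see lung signal from lodged aggregates, and wrongly report it as a property of the formulation.

Filtering out the aggregates formed during desalting can restore a single population a little under 100 nm, at a cost of about 20% of the material. It should also lessen lung trapping, though that is an inference. Amend the draft as follows.

1. Pass the pool through a sterile 0.22 µm PVDF syringe filter.
2. Validate this beforehand with nonradioactive copper, requiring one population, a polydispersity index below about 0.3, and free siRNA on a gel only with heparin.
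3. Measure the filtrate's activity, and its concentration against standards of the same particles.
4. Inject a volume equal to dose per kilogram × body mass ÷ filtrate concentration, after confirming that it is permitted and supplies enough activity and iron.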